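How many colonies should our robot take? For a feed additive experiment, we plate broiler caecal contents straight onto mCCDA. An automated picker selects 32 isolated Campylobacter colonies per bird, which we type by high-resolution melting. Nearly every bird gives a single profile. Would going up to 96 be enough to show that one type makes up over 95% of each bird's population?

No number of picks will show that. Your robot, like a person, samples only discrete colonies, and these often omit a major type growing elsewhere on the dish. The profile you keep seeing could even be a minority in the gut. Split each mixed sample, extract DNA directly from one part and culture the other. Wash off the complete growth, including spreading patches, then sequence porA amplicons deeply from both preparations. Take dominance from the direct reads and culturability from the wash. Your existing data support only "one profile detected among 32 colonies".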